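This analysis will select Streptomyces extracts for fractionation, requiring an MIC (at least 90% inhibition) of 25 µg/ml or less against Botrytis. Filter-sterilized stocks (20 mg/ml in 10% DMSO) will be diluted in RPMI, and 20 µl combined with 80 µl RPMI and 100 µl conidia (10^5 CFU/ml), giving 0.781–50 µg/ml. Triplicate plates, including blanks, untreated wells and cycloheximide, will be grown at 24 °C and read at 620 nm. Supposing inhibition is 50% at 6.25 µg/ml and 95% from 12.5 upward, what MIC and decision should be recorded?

Your extract first has to dissolve in 10% DMSO and pass through a filter, and some hydrophobic material could stay behind as precipitate or on the membrane. That would leave the wells with less than the nominal concentration, so the extract would look weaker than it is. It could cost you a borderline candidate, but it cannot explain a pass here.

The filtrate then goes into RPMI, and 20 µl ends up in 200 µl, a tenfold dilution. Your final range therefore corresponds to working solutions of 7.81–500 µg/ml. DMSO travels with it, but the top well is a 400-fold dilution of the stock and contains only 0.025%. At 12.5 µg/ml it is about 0.006%, far too little to inhibit Botrytis.

In the well, the extract meets conidia at a final 5 × 10^4 CFU/ml, and their growth becomes an optical density. Hyphae scatter light unevenly, and extract pigment or precipitate can add signal. At these concentrations any colour should be slight, and uncorrected colour would understate inhibition. Patchy growth could shift the 50% reading, but it is unlikely to mimic near-blank readings at three consecutive concentrations across triplicate plates, given well-grown untreated wells and the expected cycloheximide response. Even if the endpoint were one dilution higher, it would still meet your cutoff.

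Record an MIC of 12.5 µg/ml, the lowest tested concentration giving at least 90% inhibition, and select the extract for fractionation. The 6.25 µg/ml result is approximately the half-inhibitory concentration and does not meet your MIC definition.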